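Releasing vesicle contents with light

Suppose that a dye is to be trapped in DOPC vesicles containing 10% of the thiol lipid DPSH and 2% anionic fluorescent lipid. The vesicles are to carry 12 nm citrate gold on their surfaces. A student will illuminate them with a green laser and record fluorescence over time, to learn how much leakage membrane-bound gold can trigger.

The signal arises when illuminated gold disturbs the neighboring bilayer and dye escapes. These vesicles, however, are negative and repel citrate gold despite their thiols, so simple mixing would test only free particles. Make the membrane positive first by replacing some DOPC with cationic DOTAP, to 25% of total lipid mass, then stir with gold for 2 h. Calling the attachment covalent requires a thiol-free control. Begin illumination once light scattering shows a larger Z-average diameter without free gold and the plasmon band has shifted to the red.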